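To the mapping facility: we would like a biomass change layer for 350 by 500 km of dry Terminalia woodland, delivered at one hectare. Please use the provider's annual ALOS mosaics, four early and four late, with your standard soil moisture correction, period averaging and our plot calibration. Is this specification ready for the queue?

We suggest one amendment. Your input combines many acquisition days and has already been processed elsewhere. Corrections designed for original measurements can miss offsets in such material, because those offsets may have been reshaped along the way.

Your area takes in several paths, so you could receive strips of apparent degradation wherever the early passes were wetter, and apparent recovery in the reverse case.

Soil moisture can explain little of the striping in these mosaics, probably partly because the provider has adjusted them. We would replace that correction with a screen of all 16 early–late pairs. Path combinations with change statistics outside the 10th–90th percentiles of a moving 240 by 90 km window would be flagged, and areas flagged in over half their windows masked. We would then weight each year by its surviving pairs and apply your calibration to the two composites.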